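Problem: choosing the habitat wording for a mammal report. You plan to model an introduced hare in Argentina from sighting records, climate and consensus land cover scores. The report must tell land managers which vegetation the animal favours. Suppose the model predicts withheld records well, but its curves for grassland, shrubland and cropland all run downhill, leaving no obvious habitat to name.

Do not conclude that the hare avoids all three or prefers their edges. A consensus score drops when source maps disagree as well as when cover is scarce, and good prediction does not distinguish the two.

Suitability mostly declines across contrasting classes in MaxEnt models of invasive herbs and shrubs in Southeast Asia, where the evidence consists of inspected curves and maps. Mammals and other regions are untested, so do not presume that your model does or does not share the whole pattern.

1. Review the marginal curves of influential classes, starting above 5% permutation importance, to see whether the declines involve the classes that matter.
2. Remove open water and map the highest class score at each pixel.
3. Lay this beside the suitability map and look for suitable sites with low maxima. Use your eye, as there is no standard cutoff.

Overlap alone is no reason to discard the layers, because it does not prove misclassification. If suitable sites concentrate at low maxima, write that hare suitability is high where cover is uncertain or mixed, and name no favoured vegetation from these curves.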